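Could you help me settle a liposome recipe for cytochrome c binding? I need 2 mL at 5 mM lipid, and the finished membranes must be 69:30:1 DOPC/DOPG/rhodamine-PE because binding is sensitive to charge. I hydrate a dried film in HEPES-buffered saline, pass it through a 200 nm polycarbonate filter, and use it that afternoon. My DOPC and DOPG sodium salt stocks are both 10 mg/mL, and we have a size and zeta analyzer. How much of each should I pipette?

A hasty answer might cut your DOPG to about 12.5% to allow for enrichment during preparation, leaving you with less than half the DOPG you need. Such an allowance belongs to vesicles fused in fluorinated-oil droplets and then released, a process that loses DOPC and rhodamine-PE more heavily than DOPG. Yours go straight from hydration and extrusion into the assay. Those steps cause no detectable change in the ratio of these lipids, so mix exactly the proportions you want.

1. Work out the amounts. Two milliliters at 5 mM is 10 µmol, comprising 6.9 µmol DOPC, 3.0 µmol DOPG and 0.10 µmol rhodamine-PE.

2. Dispense the stocks with glass syringes. At 786 g/mol, the DOPC comes to 5.42 mg, or 542 µL. At 797 g/mol, the DOPG comes to 2.39 mg, or 239 µL. Calculate the dye volume from the molecular weight and concentration on its vial.

3. Mix thoroughly in a glass tube, evaporate the solvent under nitrogen, and leave the film under vacuum for at least two hours. Shield it from light.

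4. Add 2.0 mL of buffer and hydrate for 30 to 60 minutes, vortexing until no pink film remains on the glass. Room temperature is sufficient because these lipids are already fluid.

5. Save a small aliquot, then pass the remainder through the filter 21 times. Collect it from the syringe opposite the one you loaded.

6. Check for a single size peak near the pore diameter. Record the zeta potential, always in the same buffer, as a check on consistency between batches.

7. If you need an accurate total concentration, dissolve samples from before and after extrusion in the same detergent and compare their rhodamine fluorescence. Handling losses affect all three lipids together, so the dye is a suitable tracer.

Then run your binding assay and report the membranes as nominally 30 mol% DOPG.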